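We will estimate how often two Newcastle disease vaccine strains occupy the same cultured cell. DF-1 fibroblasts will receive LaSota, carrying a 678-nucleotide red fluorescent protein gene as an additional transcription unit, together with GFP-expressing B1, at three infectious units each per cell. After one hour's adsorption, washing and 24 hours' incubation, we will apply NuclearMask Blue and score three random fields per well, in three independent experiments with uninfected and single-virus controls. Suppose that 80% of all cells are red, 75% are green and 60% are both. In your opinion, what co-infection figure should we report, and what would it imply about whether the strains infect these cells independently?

The test of independence is whether the double-positive fraction equals the product of the two overall fractions. Here, 0.80 × 0.75 = 0.60, exactly as observed. The remaining cells are 20% red only, 15% green only and 5% neither. Put another way, 75% of red cells are green, and so are 75% of cells that are not red.

One might wonder whether the reporter genes slow the viruses enough to distort these counts. An extra transcription unit can modestly reduce replication, but 678 nucleotides adds only about 4.5% to a roughly 15 kb genome, and B1 carries a similarly sized GFP gene. Both viruses are added together, and cells are scored simply as positive or negative at 24 hours, well after fluorescence normally appears. A reporter would have to keep many infected cells below detection to matter, and a modest delay will not do that. The single-virus controls also show whether either strain infects fewer cells in the mixture.

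The expectation should use the measured fractions, as above, because the nominal dose only approximates how many infections actually occur. Calculate it for each experiment and give the spread across the three experiments, treating fields as subsamples.

Report 60% of all cells as co-infected, equivalent to about 63% of infected cells. This matches independent infection under simultaneous inoculation, with no sign that either strain excludes or favours the other.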